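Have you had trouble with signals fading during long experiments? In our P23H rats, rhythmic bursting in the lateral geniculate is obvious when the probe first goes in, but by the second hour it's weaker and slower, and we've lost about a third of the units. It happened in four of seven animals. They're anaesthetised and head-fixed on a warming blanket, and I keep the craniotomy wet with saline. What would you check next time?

I'd check anaesthetic depth and the rat's physiology first. Probe drift can lose units, but a rhythm that also slows suggests deepening anaesthesia, cooling or poor ventilation, all of which can creep up over two hours.

Log rectal temperature, breathing, heart rate, oxygen saturation and, if possible, end-tidal CO2 every 10-15 minutes. Hold 37°C with feedback control, since a blanket alone doesn't guarantee it, and give warmed saline at about 5 ml/kg/h. A cortical EEG screw will show whether the fade coincides with burst suppression. If so, ease off the anaesthetic while keeping the pinch reflex absent. Isoflurane can often come down to about 1-1.5% after surgery, and with injectables an infusion is steadier than boluses. Recovery within 10-20 minutes of lightening isoflurane would be good evidence.

Next I'd suspect tissue movement, which could separately explain the lost units. Plot spike amplitude and depth against time. Units sliding together along the probe indicate drift, whereas stable waveforms with falling rates indicate a change in state. Insert at about 2 µm/s, allow 30-45 minutes to settle, cover the craniotomy with agar or silicone oil, and use drift correction when sorting. Settling also keeps you from mistaking insertion-related firing for your baseline.

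Then look at the eyes, since the bursting may be driven by the retina and depend on its light history. Keep the background light and adaptation time constant, protect the corneas with silicone oil, and make sure the head holder isn't pressing on them. Repeat a brief standard flash every 15 minutes, ideally with an ERG if these rats still have one. A stable ERG with a fading geniculate response points to the brain or probe.

Before the next experiment, compare the four affected rats with the other three for cumulative dose, surgery time and weight. If the fade persists, randomise the order of conditions and compare animals over the same time window after induction. Consider the drug itself too, since urethane can slow the retinal rhythm in rd1 mice and diazepam suppresses it. That may not carry over to P23H rats, but if you use either, try a few under ketamine/xylazine alone and analyse them separately.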